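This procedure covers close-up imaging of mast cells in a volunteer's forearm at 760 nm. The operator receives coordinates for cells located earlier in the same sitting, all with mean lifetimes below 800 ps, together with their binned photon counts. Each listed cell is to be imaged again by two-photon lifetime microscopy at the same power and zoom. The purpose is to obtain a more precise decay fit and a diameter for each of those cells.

Use the ordinary approach of exposing for the target cell.

1. Confirm that the request covers only the listed cells. Surveys of both lifetime groups need extra care, because in living dermis long-lifetime cells are nearly three times fainter, contrary to unsensitized cultures, and tend to be undercounted. These targets are all short-lifetime cells with known positions, so that loss cannot affect the result.
2. Keep the earlier safe power and binning, because the supplied counts apply only at those settings.
3. Multiply the earlier frame time by the desired photon count divided by the cell's supplied count. Its own signal is the right guide, since it was measured in the same skin at the same depth.
4. Leave the detection threshold as it is and scan each position. Searching for fainter neighbors would keep the volunteer still for longer without improving these measurements.
5. Fit two exponentials and measure each diameter. Label the results as belonging to the selected short-lifetime cells, so that readers know what was sampled.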